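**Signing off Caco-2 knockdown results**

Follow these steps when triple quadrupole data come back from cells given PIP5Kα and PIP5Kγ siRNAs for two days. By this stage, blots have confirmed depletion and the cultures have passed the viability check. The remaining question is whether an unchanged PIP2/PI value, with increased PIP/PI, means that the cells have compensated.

1. Check PI against its standard alone in identically seeded, counted wells. Limited evidence shows that this knockdown can reduce PI in viable cells, disguising PIP2 loss and mimicking PIP accumulation.
2. Withhold any compensation claim until PI's confidence interval excludes a decisive shift, because both ratios assume stability.
3. If PI changes, use standard-corrected lipid per cell. Write "undetermined" when scatter prevents an answer, since substitute normalizers may lack precision.
4. Follow up with graded pan-PIP5K inhibitor doses for 30 minutes to limit PI drift, and verify PI again.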